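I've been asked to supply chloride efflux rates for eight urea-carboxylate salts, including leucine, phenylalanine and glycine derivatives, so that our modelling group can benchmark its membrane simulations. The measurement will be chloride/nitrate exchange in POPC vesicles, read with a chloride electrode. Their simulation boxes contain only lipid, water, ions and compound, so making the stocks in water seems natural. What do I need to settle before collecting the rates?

Each rate comes from pipetting a concentrated stock into vesicles, so it describes the compound as delivered. The leucine and phenylalanine salts give modest efflux from 5 mM DMSO stocks, but reportedly nothing significant from plain water. With water alone, I could hand over zeros that penalise a model for correctly predicting transport.

I'll therefore begin with 5 mM in DMSO at 10 mol% relative to lipid. Releasing half the chloride by 270 seconds takes over 15 mol%, so I'll pipette larger volumes for higher doses, subtracting a matching DMSO blank before fitting each initial slope. The glycine analogue is inactive at 10 mol% even from DMSO, so I shouldn't expect every zero to disappear.

Labs don't all find the same solvent dependence. I'll take one clearly active compound and dose, and run triplicates on one vesicle batch from 5 mM DMSO, water and 95:5 water/ethanol stocks, checking for solids and blanking each.

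Unless an aqueous stock does equally well or better, the modellers get DMSO rates, labelled with solvent and stock concentration.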